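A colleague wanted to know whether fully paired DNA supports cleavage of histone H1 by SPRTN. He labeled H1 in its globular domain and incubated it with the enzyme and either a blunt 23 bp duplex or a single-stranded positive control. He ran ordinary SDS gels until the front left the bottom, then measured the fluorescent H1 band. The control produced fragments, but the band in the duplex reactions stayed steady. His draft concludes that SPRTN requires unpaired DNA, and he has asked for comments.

H1 that has lost about 2 kDa from its C-terminus still has roughly 90% of its mass and can run with the intact protein. That clip is the main reaction SPRTN performs with short blunt duplexes. In this design, the clipped protein keeps its dye, while the peptide is unlabeled and probably leaves the gel. The positive control is visible because single-stranded DNA also promotes deeper cuts. The draft's conclusion therefore does not follow.

The most important correction is to place a single Cy5 on a cysteine at the very C-terminal tip of H1. Each clip will then dim the full-length band and create a fluorescent peptide. Free dye must be removed thoroughly so that it does not cover this product.

He should begin with 2 µM SPRTN, 1 µM H1 and 2.7 µM oligonucleotide in 150 mM NaCl at pH 7.4 and 30°C, taking samples over two hours. The duplex should be purified to remove residual single strands. He needs no-DNA and no-enzyme controls, and catalytically inactive SPRTN will help rule out a contaminating protease.

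Samples belong on a Tris-Tricine gel, stopped with the front still on it and scanned in full before staining. Accumulation of even the smallest product above the controls counts as activation, and should coincide with fading of full-length H1.

To compare the DNAs, he should express full-length fluorescence as a fraction of time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k the rate constant. The initial rate, k(1 − P), gives the ranking. Fragment sizes and SPRTN autocleavage should be described separately.

The revised claim should stay narrow. Evidence for blunt-duplex activation is limited to short DNA in vitro, so other lengths, circular DNA and different salt levels need their own tests. His rates will not carry over to polyubiquitinated substrates, which are cut far faster.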